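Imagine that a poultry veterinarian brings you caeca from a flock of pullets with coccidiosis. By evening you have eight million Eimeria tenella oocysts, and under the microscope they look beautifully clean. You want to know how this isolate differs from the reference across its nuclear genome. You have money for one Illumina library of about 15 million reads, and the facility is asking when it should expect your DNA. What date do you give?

Most of us would extract tonight, or in three days when sporulation is over. Either choice could leave you with less than onefold coverage. Your microscope cannot show you the chicken and bacterial DNA in that tube, and it can take nearly every read.

So tell them five weeks. Keep the oocysts shaking in 2% potassium dichromate at about 21°C, confirm sporulation on day three, and then leave them there, because most of the benefit is still to come. The foreign DNA probably decays, which is why you stay away from the freezer. At the end, wash, break the walls with glass beads and extract. Plan on roughly ninefold coverage, some forty times what you might get tonight.

Will organelles take over meanwhile? No, because nuclear genomes go from two to eight per oocyst and keep pace. Will you get less total DNA? Probably, and you should welcome that.

Five weeks is a thinly supported guide, so run qPCR on weekly aliquots and extract once parasite nuclear copies per nanogram stop climbing.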